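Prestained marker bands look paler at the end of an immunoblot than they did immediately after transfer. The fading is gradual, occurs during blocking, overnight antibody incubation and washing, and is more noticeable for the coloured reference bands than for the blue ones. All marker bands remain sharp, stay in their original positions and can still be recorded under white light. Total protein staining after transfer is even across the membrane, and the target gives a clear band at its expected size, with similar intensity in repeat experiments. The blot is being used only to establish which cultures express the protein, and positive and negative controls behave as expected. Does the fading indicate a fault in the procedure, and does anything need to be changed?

No, the fading does not indicate a fault, and nothing needs to change. Prestained markers commonly become paler during long incubations in detergent and blocking solution, as a little marker protein washes off and some dyes fade. The colours differ in stability and visibility, so the reference bands often weaken before the blue ones.

Your even transfer, reproducible target band and correctly behaving controls show that the procedure is working, and you can score the cultures as planned.

If you would like the ladder to be easier to see, any of these optional steps will help:

1. Photograph the membrane straight after transfer, and mark the reference bands at its edge with a soft pencil. This preserves their identity even if the colours become hard to distinguish.
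2. Load a little more marker, for example 5 µl instead of 3 µl on a minigel, staying within the supplier's recommended range.
3. Take a white-light image when you record the antibody signal, without moving the membrane, so that the two overlay accurately.

Keep your present blocking, incubation and washing conditions, since shortening them to preserve the marker could weaken the signal or raise the background. Protein retention would only be worth investigating if the target or positive control also began to weaken.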